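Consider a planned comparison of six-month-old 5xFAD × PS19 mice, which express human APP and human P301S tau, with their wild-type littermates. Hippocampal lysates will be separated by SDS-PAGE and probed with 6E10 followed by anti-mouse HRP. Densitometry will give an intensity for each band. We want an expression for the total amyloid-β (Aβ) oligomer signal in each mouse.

The usual calculation subtracts wild-type signal and calls the remainder Aβ, which assumes that nothing else differs between the lanes. Write out the contributions at one size:

Transgenic signal − wild-type signal = Aβ + other APP products + any other difference in detected protein.

The last term cannot be assumed to vanish near 55 kDa. PS19 hippocampus gives a band there with no human APP present. Its occurrence in the cross is not established, but we should allow for it. Hence:

Reported total = sum of separately measured oligomer bands, excluding any near 55 kDa.

Why does the band arise? Most likely 6E10 binds human tau, but that is unconfirmed, and the secondary could be recognizing mouse IgG heavy chain. Exclusion works under both explanations, at the price of possibly missing real Aβ.

To recover that term, run experimental, matched tau-only and wild-type lysates on duplicate blots, one without 6E10, at equal exposure. This separates primary from secondary binding without identifying tau. Restore the band only when the controls are blank and an end-specific Aβ antibody confirms it.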